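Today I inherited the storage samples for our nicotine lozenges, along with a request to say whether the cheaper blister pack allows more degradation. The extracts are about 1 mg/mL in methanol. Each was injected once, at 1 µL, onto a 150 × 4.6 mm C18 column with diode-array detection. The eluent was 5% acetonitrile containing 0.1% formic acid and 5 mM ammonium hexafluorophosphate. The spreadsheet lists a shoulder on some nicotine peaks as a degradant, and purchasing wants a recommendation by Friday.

What catches my eye is methanol going into an eluent with only 5 mM hexafluorophosphate. Acid alone barely retains nicotine, so the separation depends on that chaotropic anion. At this level, even 1 µL of methanolic sample can produce distortions that change between injections. The volume is below 0.1% of the void volume and passes the usual rules, yet the supposed degradant could be nicotine. Averaging shoulder areas by pack could therefore condemn perfectly good packaging.

I will work in this order.

1. I will inject the strongest extract six times under the existing conditions and overlay the traces, checking shoulders, widths, tailing and areas. A shoulder that comes and goes from one vial cannot be trusted as a measure of storage damage.

2. I will make the main correction, which is 20 mM ammonium hexafluorophosphate in the aqueous component, keeping 0.1% formic acid throughout and 5% acetonitrile. Standards and samples will go into mobile phase wherever recovery allows. If I am held to methanol and low salt, I will inject 0.5 µL.

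3. If retention becomes inconveniently long, I will raise the acetonitrile or temperature before cutting salt.

4. I will repeat the overlay with the final solvent, volume and highest concentration. If shapes still vary, I will compare methanol with mobile phase at equal load, then change volume at constant mass to separate solvent effects from overload.

5. I will compare the UV spectrum of any remaining extra peak with that of nicotine. A match would make me cautious about calling it an impurity, although related compounds can have similar spectra.

6. I will then rerun samples from both packs and compare their degradation.

The mechanism is unsettled, and the salt level at which the trouble stops has not been established. My own replicates must agree before purchasing gets an answer.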